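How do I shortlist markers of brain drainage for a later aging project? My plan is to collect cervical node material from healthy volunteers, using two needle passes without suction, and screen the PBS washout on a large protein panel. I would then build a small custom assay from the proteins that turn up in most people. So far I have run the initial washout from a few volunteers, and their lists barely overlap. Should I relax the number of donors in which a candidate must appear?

The usual approach is to rank proteins from the first, cleanest washout, but that can end up ranking them by sampling luck. The needle's few microliters are diluted about a hundred times, and first passes tend to recover protein poorly and unevenly. Good candidates can then vanish below detection. Before relaxing your cutoff, rebuild the list from the first wash of the second pass.

1. Sample one node twice with separate 23G needles. Wash each four times with 1 mL of ice-cold PBS, changing tubes every time.
2. Pellet the cells at 400 g for five minutes and merge only the pellets. Bank each supernatant at −80°C, as combining them would dilute your candidates.
3. Screen the second needle's first wash. Document its color, which alone is no reason for exclusion.
4. For all donors, or a subset on a tight budget, fill an identical needle from a finger prick, wash with 1 mL of PBS, and process in parallel. Serum diluted 1:100 is a useful extra comparator.
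5. Fix a single detection rule, list the proteins seen in each aspirate but not its control, and rank them by how many donors share them. Even with good recovery, expect only a minority to appear in everyone.
6. Examine the pooled cells. Few monocytes, MAIT cells, and Vδ2 T cells, with enrichment of follicular helper T cells, make major blood carryover unlikely.
7. Sample a node from another region, such as the groin, before linking any candidate to the brain. Enrichment over blood could reflect incoming lymph, local secretion, or damaged cells.

The case for the second pass is preliminary. Before ordering the custom assay, compare the two passes' first washes at each site on the number of proteins undetected in blood, overall abundance, and correlation between volunteers.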